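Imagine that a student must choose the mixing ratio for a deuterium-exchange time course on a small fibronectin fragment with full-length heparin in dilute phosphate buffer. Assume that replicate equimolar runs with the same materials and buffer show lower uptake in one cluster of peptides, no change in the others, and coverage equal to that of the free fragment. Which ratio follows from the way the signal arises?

The natural choice is to stay equimolar. With bound fraction f, a peptide's uptake is approximately D = (1 − f) × D(free) + f × D(bound). The measured difference is therefore f × [D(free) − D(bound)], which favors high occupancy.

This reasoning can fail for small proteins in low salt, where long heparin can produce overall protection and destroy coverage, calling for about five proteins per chain. Since that outcome varies by laboratory, inspect the equimolar data. Here protection is local and coverage is intact, so less heparin would only risk lowering f. Proceed at 1:1.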